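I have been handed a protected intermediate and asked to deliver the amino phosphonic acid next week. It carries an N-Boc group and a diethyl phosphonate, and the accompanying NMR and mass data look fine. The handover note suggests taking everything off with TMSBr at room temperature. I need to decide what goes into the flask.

Above all, I must add 3-mercaptopropyl silica and triethylamine before the TMSBr. Cleavage releases ethyl bromide, which can ethylate my unmasked amine, and leaving out base does not guarantee protective protonation. The thiol should trap it, although triethylamine alone could aggravate things. I will use three to four equivalents each of thiol and base in dry acetonitrile under nitrogen, add about eight of TMSBr at 0 °C, then let it warm. Precedent is narrow, so I will try a little and check for N-ethyl signals after desalting.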